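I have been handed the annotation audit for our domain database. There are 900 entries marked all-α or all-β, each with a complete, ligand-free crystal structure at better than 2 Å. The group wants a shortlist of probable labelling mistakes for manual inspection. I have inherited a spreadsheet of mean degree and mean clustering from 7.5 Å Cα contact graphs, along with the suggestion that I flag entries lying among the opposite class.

A flag only means something if correctly labelled entries fall into distinct groups. At 7.5 Å they will largely overlap, so my shortlist would fill with sound annotations. I could blame the averages for ignoring how far apart residues lie in sequence, but the contact distance is the first thing to change. Around 5.5 Å, helical contacts two and three residues apart should close triangles that sheets mostly lack. Longer distances give both classes triangles.

First, I will rebuild the unweighted graphs from 5.0 to 6.0 Å in tenths, then in half-ångström steps to 8.5 Å, retaining consecutive residues. The fine spacing matters because by 5.0 Å clustering nearly vanishes and the classes swap places.

Second, I will calculate mean degree as twice the link count divided by the residue count. For clustering, I will average 2t/[d(d−1)] across residues, with d neighbours sharing t links, and assign zero when d is below two.

Third, I will split the entries into folds by family. Within each training set, I will fit logistic regressions on both averages and choose the distance. Every entry then gets a prediction from a model that never saw its relatives.

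Fourth, I will note the held-out accuracy for each class and the span of distances that works.

If that span is uncomfortably tight, I can link only chain neighbours, donor–acceptor pairs within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. I would tune the hydrogen-bond distance first, expecting roughly 3.4 to 5.0 Å to work. Joining all heavy-atom contacts would not help.

Finally, I will rank entries by how strongly the prediction contradicts the label and inspect them. Some will be classifier errors, and mislabelled mixed folds may escape because they overlap both classes.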